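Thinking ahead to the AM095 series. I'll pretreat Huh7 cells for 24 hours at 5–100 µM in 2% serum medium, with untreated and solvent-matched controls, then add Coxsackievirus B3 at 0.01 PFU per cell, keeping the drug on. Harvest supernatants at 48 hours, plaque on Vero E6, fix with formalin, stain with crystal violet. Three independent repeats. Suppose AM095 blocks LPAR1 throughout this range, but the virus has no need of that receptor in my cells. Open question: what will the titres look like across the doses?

If the virus does not need LPAR1, blocking it gives no reason for yield to fall, so any dose response would have to come from something else the treatment does.

The strongest candidate is the compound's effect on the cells. AM095 is a lipophilic carboxylic acid, and 2% serum provides little albumin to bind it. At 100 µM for 72 hours in total, you are far above the concentration needed for receptor blockade, so some stress or slowed growth is possible. However, losing a third of the producing cells would lower yield by only about 0.2 log. A tenfold fall would require severe cell loss or a substantial off-target effect on replication, and nothing given establishes either. Viability in uninfected wells on the same schedule would help interpret any dip at the top dose.

The solvent could also matter. Assuming it is DMSO, concentrations approaching 1% can alter Huh7 growth and differentiation. Your solvent-matched controls account for this, and a concentrated stock will keep the effect small.

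Drug also travels with the supernatant onto the Vero cells. At a rough yield of ten million PFU per mL or more, though, you will count plaques at dilutions of around 100,000-fold, reducing 100 µM to about 1 nM. Carryover should be negligible, and formalin and crystal violet arrive only after the plaques have formed.

I would expect essentially flat titres across 5–100 µM, close to the solvent and untreated controls and within the usual two- to threefold scatter. Starting at 0.01 PFU per cell, this virus should have spread through the culture and be near its plateau by 48 hours, which will further flatten small differences in growth rate. A modest dip at the highest dose is possible, but would suggest cell stress or another off-target action and would not demonstrate a need for LPAR1.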